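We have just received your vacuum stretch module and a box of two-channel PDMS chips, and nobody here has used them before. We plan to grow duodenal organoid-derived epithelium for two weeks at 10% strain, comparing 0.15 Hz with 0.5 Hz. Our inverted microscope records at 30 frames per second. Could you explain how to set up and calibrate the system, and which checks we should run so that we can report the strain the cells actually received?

Calibrate by imaging the membrane, separately at each frequency, because the same vacuum setting can deliver less strain at 0.5 Hz. Start by practising on two or three spare chips.

Connect both side vacuum chambers using short, stiff tubing of equal length, with a liquid trap protecting the module. Fill the culture channels with medium equilibrated overnight at 37 °C to limit bubbles, and start perfusion, typically at 30 to 60 µL per hour. Apply vacuum, isolate the line and check that pressure holds.

With flow running and vacuum vented, focus on the pores at 10x or 20x and take your reference image. Increase vacuum in about six steps within the chip's rated limit, measuring the distance between widely separated pores along the stretch direction in Fiji. Strain is the change in distance divided by the resting distance. Then record ten sinusoidal cycles at each frequency, with all chips connected, and adjust to 10%. Your camera is ample, giving 200 frames per cycle at 0.15 Hz and 60 at 0.5 Hz, provided exposure stays around 5 ms or less. If the faster cycle falls short or never returns to baseline, shorten the tubing before adding vacuum.

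Measure every chip before seeding, then activate the surface, coat with matrix and seed. Begin stretching once the epithelium is confluent, usually after a few days, ramping up over a day or two. Keep unstretched controls under identical flow, and spread each organoid line across all groups.

Repeat the videos at the start of stretching and on days 7 and 14, at three fixed positions. Track cell landmarks too, since membrane strain only represents attached cells, and tall folds may experience less. If tissue hides the pores, use wall spacing calibrated against them beforehand.

Make these checks at the working frequency. Maturing epithelium can slow recoil without changing held strain, shrinking the cycle and raising its minimum, especially at 0.5 Hz. This varies between setups and may not apply to your organoids, so compare recoil after an abrupt release with each chip's unseeded value and a blank. If amplitude falls, readjust vacuum within the rated limit, remembering that this will not restore the minimum.

Report each chip's minimum and peak strain, measured frequency, waveform and drift, with chips as replicates. Note that 0.5 Hz also delivers 3.3 times the cycles and strain rate.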